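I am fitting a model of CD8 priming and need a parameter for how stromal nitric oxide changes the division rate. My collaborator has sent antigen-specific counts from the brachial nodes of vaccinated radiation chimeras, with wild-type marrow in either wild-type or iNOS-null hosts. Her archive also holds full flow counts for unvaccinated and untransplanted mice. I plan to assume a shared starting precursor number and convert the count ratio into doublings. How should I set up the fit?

Establish that both chimeras' nodes swelled before you fit any division rate. After irradiation, iNOS-null hosts can stop trapping circulating lymphocytes during inflammation, although untransplanted knockouts trap normally. Your shared starting number would turn missing recruits into slower division, possibly giving the parameter the wrong sign.

Ask for matched vaccinated and unvaccinated counts for both chimeras and both intact genotypes, from identical nodes taken before effector exit. Within each group, subtract the unvaccinated mean log cellularity from the vaccinated mean and exponentiate. Do this for total cells and again for bystanders. Use the group-by-vaccination interaction, with confidence intervals, to compare these fold changes.

If the null hosts stay near one while controls swell, report that these data cannot identify your parameter. Fitting frequencies will not equalise priming. Cocultures with fixed cell inputs would remove recruitment, though they may overestimate inhibition.

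If swelling is similar, confirm that the genotype effect agrees with intact mice, then fit it as net expansion attributable to radioresistant cells. This defect is not well established, so her archive is your best test.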